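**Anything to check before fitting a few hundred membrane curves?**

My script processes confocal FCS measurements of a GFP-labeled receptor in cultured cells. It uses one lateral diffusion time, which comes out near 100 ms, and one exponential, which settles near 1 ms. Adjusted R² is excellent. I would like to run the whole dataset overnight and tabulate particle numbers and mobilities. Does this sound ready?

**Best answer:** First find out what that exponential represents. A confocal volume reaches well beneath the plasma membrane, so receptors on intracellular membranes can create a millisecond decay even when no GFP has been cleaved off. Modeling their movement as blinking exaggerates both the dark fraction and the surface count.

The most direct check is to remeasure a few cells at twice the pinhole diameter. Transit times should increase, while photophysical times should hardly respond. If yours stays put, retain the exponential. Otherwise, change the script to:

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)]·[(1 − f)/(1 + τ/τslow) + f/((1 + τ/τfast)√(1 + τ/(s²τfast)))] + G∞

Hold s, the axial-to-lateral ratio, at its calibrated value. Seed τT at 5–10 µs and bound it well below τfast. Compare weighted residuals, since adjusted R² can favor the wrong model. You can also move the focus into the cell, which should increase the fast amplitude f if its source is internal.

Call that component "fast intracellular diffusion." Vesicles are a proposed carrier, but the evidence is indirect. Also, f only gives a fraction of molecules when both species are equally bright.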